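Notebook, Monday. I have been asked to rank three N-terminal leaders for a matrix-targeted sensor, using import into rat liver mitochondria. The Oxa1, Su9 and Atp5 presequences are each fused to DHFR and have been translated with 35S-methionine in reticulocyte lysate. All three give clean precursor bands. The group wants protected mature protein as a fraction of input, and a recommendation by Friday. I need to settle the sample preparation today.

A quick ranking with everything precipitated in ammonium sulfate and dissolved in urea could undersell Oxa1 and Su9 while flattering Atp5. Unfolding can help a weak leader, but strong ones can import less afterwards, probably because they lose targeting factors picked up in the lysate.

I will therefore rank all three in their original lysate, added undiluted to prewarmed, energised mitochondria and mixed instantly. The effect is known from yeast, and liver may differ, so I will run denatured portions alongside. In later loading experiments, I will reserve urea for constructs it demonstrably helps.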